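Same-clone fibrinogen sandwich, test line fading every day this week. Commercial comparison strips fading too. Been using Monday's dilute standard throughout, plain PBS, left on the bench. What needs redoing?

Redo the standard first. With commercial strips fading too, Monday's dilution is almost certainly the problem. Dilute fibrinogen in plain PBS sticks to the tube, and can aggregate or degrade over days on the bench.

- Thaw a fresh stock aliquot at 37 °C and mix gently, since fibrinogen precipitates in the cold and dislikes vortexing.
- Dilute it in fresh PBS with 0.5 to 1% BSA in low-binding tubes, and use it within a few hours.
- Keep concentrated stock in single-use aliquots at −80 °C.

Run fresh and Monday's standard side by side at the same nominal concentration on both kinds of strip, in duplicate, with a diluent blank. If fresh restores the lines, your strips are fine. It may even read stronger than Monday's did, because less is lost to the plastic.

If both kinds stay weak, try a new vial or diluted citrated plasma, and check any shared buffer or reader. If only yours stay weak, check for damp storage or ageing conjugate. The same-clone format is reasonable because fibrinogen has two copies of each chain.

Then repeat any curves, detection limits or between-day comparisons that used the old standard after Monday. Same-session comparisons should still give a rough ranking, and you needn't remake strips unless they fail with fresh standard.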